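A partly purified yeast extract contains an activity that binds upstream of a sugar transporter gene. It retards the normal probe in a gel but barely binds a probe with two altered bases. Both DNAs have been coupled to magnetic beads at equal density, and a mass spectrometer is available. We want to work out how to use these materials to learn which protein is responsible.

An eluate contains roughly the amount of each protein offered multiplied by the fraction captured. Let each half of the extract contain F units of factor, with capture fractions w on wild-type beads and m on mutant beads. A nonspecific protein, present at B units, has capture fraction s on either.

One parallel pass yields Fw and Fm, each accompanied by Bs. Background can dominate because B is often much larger than F. Since m exceeds zero, rejecting proteins seen in the control can also reject the factor.

Now transfer each supernatant to fresh beads of the opposite type. Assuming constant capture fractions, the second beads hold these amounts:

| Order | Factor | Background |
|---|---|---|
| Mutant, then wild type | F(1−m)w | B(1−s)s |
| Wild type, then mutant | F(1−w)m | B(1−s)s |

Background stays matched and falls most for the stickiest proteins. The factor's ratio between samples improves by (1−m)/(1−w), so thorough first-round depletion matters most.

This model is idealized and practical evidence is sparse. Confirm by gel shift that only wild-type beads substantially deplete activity and that it survives both incubations. Wash the second beads identically, salt-elute, and analyze the active fraction beside its control, ranking by spectra and distinct peptides.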